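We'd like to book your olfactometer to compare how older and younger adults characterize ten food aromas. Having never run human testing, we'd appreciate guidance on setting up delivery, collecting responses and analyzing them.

I'd use a check-all-that-apply ballot plus intensity and pleasantness ratings, aiming for about 60 people per age group. Apply for ethics approval first, then pilot with six to eight people, including older adults.

- For delivery, start with three-second pulses in constant, warmed, humidified air at roughly 2 to 8 liters per minute, depending on the nosepiece. Cue each sniff and leave 45 to 60 seconds between trials. Match aromas to moderate intensity in the pilot, then keep concentrations identical for both groups.
- Present each aroma twice in balanced order, with clean air blanks to reveal carryover. Dedicate a line to each aroma, and allow an hour with breaks.
- Collect responses using 20 to 25 everyday words in large print, with their order varied between people. Give two practice trials, and ask people to name the aroma last, since naming biases description.
- Record smoking, medications and congestion, screen for asthma and allergies, and include a smell test such as Sniffin' Sticks.

Use Cochran's Q to find words that distinguish aromas within each group, and correspondence analysis to map them. Test age, aroma and their interaction using mixed models with participant as a random effect (logistic for ticks), correcting for multiple comparisons. Rerun with intensity as a covariate, because older adults may describe an aroma differently simply because it smells weaker.

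If people repeat their own ticks but disagree with each other, they may just use different words. To check, calculate distances between aromas from each person's word profiles and correlate those distances between people.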